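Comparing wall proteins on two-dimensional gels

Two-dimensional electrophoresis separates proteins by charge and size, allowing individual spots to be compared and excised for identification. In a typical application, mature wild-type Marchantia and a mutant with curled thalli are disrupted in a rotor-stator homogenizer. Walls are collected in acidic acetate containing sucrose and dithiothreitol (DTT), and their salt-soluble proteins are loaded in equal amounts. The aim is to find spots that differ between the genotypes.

The quality of these gels depends first on what is in the buffer at the moment of disruption. Mature Marchantia can yield blackish extracts even with DTT, as phenolics oxidize and attach to proteins. Changing the homogenizer or the separation method does not avoid this chemistry, and the pigment persists through gel filtration. A total phenolic assay gives no warning, because Brachypodium leaves contain similar amounts and extract cleanly.

The remedy is to include tris(2-carboxyethyl)phosphine (TCEP) from the outset. DTT acts through its thiolate, whose fraction is 1/(1 + 10^(pKa − pH)). For a pKa of 9.2 at pH 4.6, that is about one part in 40,000, which probably contributes to its failure. TCEP retains its activity under these conditions.

Begin with 5 mM sodium acetate, 0.4 M sucrose and about 1% polyvinylpolypyrrolidone. At the last moment, add 10 mM TCEP, 20 mM DTT and protease inhibitors. Titrate back to pH 4.6, as TCEP hydrochloride is strongly acidic. Homogenize rinsed tips in a generous volume at 4°C for about 30 seconds, and pellet at 30,000 g for 15 minutes. Do the same in acetate with 0.6 M sucrose, followed by 1 M sucrose.

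Next, flush the walls with acetate on 25 µm mesh, pulverize them under liquid nitrogen and lyophilize them. Elute twice with 0.2 M calcium chloride and twice with 2 M lithium chloride in acetate. Combine the eluates and desalt thoroughly before focusing. Covalently anchored proteins will not be represented.

Some light brown color will remain, since TCEP restrains oxidation but leaves the phenolics in place. Its use rests on visibly paler extracts that proved suitable for proteomics, and an increase in spot number cannot be assumed. Verify that the oldest tissue gives clear, repeatable bands on ordinary SDS-PAGE before running the full comparison.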